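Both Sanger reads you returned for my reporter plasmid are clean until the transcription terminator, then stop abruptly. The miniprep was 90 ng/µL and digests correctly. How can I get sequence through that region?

The terminator hairpin is almost certainly stalling the sequencing polymerase, so your miniprep is fine. Resubmit it requesting the hairpin or difficult-template protocol, which typically uses dGTP chemistry with about 1 M betaine or 5% DMSO. A few minutes of denaturation at 98 °C before cycling also helps, as does a primer about 100 bases from the hairpin.

If you just need the construct verified, whole-plasmid nanopore sequencing is the surest route. It usually reads through terminators, and 10 to 15 µL of your existing prep should be enough.

Should you need Sanger and it still stalls, cut within the hairpin loop if there is a suitable site, then read toward the cut from each side. Check your traces first, too, because opposing reads may already overlap.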